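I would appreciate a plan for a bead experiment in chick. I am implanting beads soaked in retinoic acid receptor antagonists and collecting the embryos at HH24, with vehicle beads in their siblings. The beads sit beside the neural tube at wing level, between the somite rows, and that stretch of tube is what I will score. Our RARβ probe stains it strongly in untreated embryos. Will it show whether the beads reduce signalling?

Yes, RARβ suits this experiment. It becomes misleading in the late tailbud, where it stays faint although the tissue makes and responds to retinoic acid. Mapping that region calls for Crabp2, because a good trunk stain cannot vouch for sensitivity in the tail. You are scoring neural tube flanked by somites, where RARβ is a useful reporter, and your strong baseline comes from the very cells you will assess.

Proceed in the ordinary way:

1. Match bead position, stage and incubation time between the groups.
2. Fix and hybridise all embryos in one batch, stopping the colour reaction together before the controls saturate.
3. Cut transverse sections through the bead and a little beyond it in each direction.
4. Score neural tube staining without knowing the treatment, comparing equivalent axial levels.

Weaker RARβ beside antagonist beads, with normal staining beside vehicle beads, indicates reduced signalling. Include several embryos per group because delivery varies, and describe the change qualitatively, since colour intensity does not give a retinoic acid concentration.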